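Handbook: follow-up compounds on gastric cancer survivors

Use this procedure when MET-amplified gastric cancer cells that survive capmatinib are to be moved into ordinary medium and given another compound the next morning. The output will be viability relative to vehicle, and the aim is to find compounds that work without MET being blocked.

A kinase can stay suppressed after its inhibitor is removed, as ALK does in ALK1903 lung cancer persisters a day off alectinib.

1. Plate additional vehicle wells, because viability cannot show MET activity.
2. At dosing, blot phosphorylated and total MET. ERK and AKT can be driven by other receptors, so neither substitutes.
3. Include untreated parental cells and survivors still on capmatinib to define active and suppressed levels.
4. If phosphorylation is near parental, report killing without concurrent MET inhibition. Otherwise, blot again at readout and state that MET phosphorylation was still low at dosing.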